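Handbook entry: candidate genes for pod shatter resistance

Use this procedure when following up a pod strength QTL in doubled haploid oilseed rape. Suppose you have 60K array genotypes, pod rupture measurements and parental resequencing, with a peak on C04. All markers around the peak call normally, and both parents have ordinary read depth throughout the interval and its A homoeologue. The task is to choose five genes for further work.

1. Consider whether a segment is missing, because a SNP can segregate cleanly even where an A duplicate has replaced one parent's C copy. That leaves a block of failed markers, with depth near zero on C and doubled on A. Your normal calls and depths exclude it.

2. Align the parental gene sequences across the interval, since both parents have the segment.

3. Annotate coding and promoter differences, as either could affect pod strength.

4. Rank genes by predicted variant effect and relevance to pod development, and take the top five forward.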